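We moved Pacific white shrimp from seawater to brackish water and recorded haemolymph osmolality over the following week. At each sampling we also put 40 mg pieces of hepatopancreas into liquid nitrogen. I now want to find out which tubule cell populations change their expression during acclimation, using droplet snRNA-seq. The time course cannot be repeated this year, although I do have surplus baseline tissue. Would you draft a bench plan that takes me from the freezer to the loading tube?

The key decision is to withhold the usual Tween-20. Thawing this tissue in buffer liberates the nuclei, and detergent can then break them down.

1. Mix a stock of 10 mM Tris-HCl (pH 7.5), 146 mM NaCl, 21 mM MgCl₂ and 1 mM CaCl₂.
2. Make cutting buffer from 2 mL stock, 1.86 mL nuclease-free water and 20 µL of 2% BSA. Make wash from 1:1 stock and water, with 40 U/mL RNase inhibitor.
3. Drop a still-frozen piece into 1 mL of cutting buffer on ice.
4. Mince for one minute, then triturate with a P1000 followed by a P200, for 30 seconds apiece.
5. Filter immediately at 40 µm, then 20 µm, to prevent clogs.
6. Rinse the well and filters with 1 mL of cutting buffer, and add 3 mL of wash.
7. Spin for five minutes (500 g, 4°C) and resuspend in 800 µL of wash.

This recipe has only qualitative support, so confirm on surplus tissue that stained nuclei look intact. Disrupt further only if they remain trapped.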